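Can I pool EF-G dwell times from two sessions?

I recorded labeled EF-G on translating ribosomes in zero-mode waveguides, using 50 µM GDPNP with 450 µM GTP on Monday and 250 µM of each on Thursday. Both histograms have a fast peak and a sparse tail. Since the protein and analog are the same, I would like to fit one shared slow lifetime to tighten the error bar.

Keep them apart. Kinetics suggest, without direct observation, that stalled EF-G trades GDPNP for GTP while staying bound. A richer analog mixture favors rebinding GDPNP, making stalls up to several times longer as well as more frequent. A shared lifetime would hide this.

Add a 3:1 GDPNP:GTP condition and a GTP-only control, both totaling 500 µM. Fit two exponentials to each condition, letting the slow lifetime and fraction vary, and correct for bleaching. Share the lifetime only if it stays flat. If it climbs, report each value with its ratio.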